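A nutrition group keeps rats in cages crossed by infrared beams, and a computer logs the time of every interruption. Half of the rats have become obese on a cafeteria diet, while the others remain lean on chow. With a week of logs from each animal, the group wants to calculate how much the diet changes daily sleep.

Beams register movement, so sleep inferred from gaps equals true sleep plus a bias: quiet waking counted, minus sleep missed. Subtracting group means gives:

Inferred difference = true difference + (mean obese bias − mean lean bias).

Diet can change sleep and movement separately, so the biases need not cancel. In obese mice, the real excess can vanish, and cutoffs of 20 to 50 seconds don't restore it. Rats need their own check. Report counts as locomotor activity and measure sleep by EEG/EMG. Accept gap scoring only if simultaneous recordings make the bracketed term small relative to the expected effect in each light phase.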